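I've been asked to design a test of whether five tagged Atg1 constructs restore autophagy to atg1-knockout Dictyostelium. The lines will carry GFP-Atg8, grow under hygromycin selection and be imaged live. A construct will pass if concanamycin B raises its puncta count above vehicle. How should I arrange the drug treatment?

This criterion assumes that responding to an inhibitor proves its target process is running. Yet a reagent that disturbs two things can give the expected response through the wrong one. TPEN, meant to remove zinc, takes copper as well, so copper-dependent effects can look zinc-dependent.

Here, prolonged concanamycin probably affects aggregates or other membranes bearing GFP-Atg8. If they multiply, a dead construct could pass.

The unrescued knockout must therefore help choose the exposure. I'll run it beside wild type, with the same reporter, comparing drug and vehicle at 30, 60, 90 and 120 minutes. Wild type gives the lower bound, once lysosomes are impaired and puncta dependably rise. The knockout gives the upper bound, as soon as its count changes with drug. I'll test all five constructs at one time in between, however incomplete the inhibition.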